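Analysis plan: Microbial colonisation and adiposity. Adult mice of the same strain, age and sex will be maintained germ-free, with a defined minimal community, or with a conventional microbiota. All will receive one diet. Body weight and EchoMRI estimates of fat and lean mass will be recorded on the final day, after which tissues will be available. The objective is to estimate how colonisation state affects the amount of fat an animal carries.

A germ-free caecum weighs roughly as much as all the mouse's fat, and EchoMRI appears to assign an unpredictable portion of its contents to fat. Even absolute fat readings are therefore unreliable across these groups, and our primary outcome will be dissected depot mass.

After live scanning, one operator will weigh each culled mouse, then remove and weigh its full caecum. A second, unaware of group and caecal size, will weigh interscapular brown, inguinal white and visceral white fat cut to fixed boundaries.

Each depot will be compared in grams and modelled as depot mass = intercept + group effect + slope × live lean mass. Lean readings remain usable because the caecum affects them fairly evenly across groups.

We will not attempt to repair the fat readings. Correcting body weight does not change them, and rescanning after caecum removal can raise them in conventional mice.

Because evidence for the artefact is limited, we will plot scanned fat against summed depots, looking for higher or more scattered germ-free values. Depots will be reported as an index of adiposity.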